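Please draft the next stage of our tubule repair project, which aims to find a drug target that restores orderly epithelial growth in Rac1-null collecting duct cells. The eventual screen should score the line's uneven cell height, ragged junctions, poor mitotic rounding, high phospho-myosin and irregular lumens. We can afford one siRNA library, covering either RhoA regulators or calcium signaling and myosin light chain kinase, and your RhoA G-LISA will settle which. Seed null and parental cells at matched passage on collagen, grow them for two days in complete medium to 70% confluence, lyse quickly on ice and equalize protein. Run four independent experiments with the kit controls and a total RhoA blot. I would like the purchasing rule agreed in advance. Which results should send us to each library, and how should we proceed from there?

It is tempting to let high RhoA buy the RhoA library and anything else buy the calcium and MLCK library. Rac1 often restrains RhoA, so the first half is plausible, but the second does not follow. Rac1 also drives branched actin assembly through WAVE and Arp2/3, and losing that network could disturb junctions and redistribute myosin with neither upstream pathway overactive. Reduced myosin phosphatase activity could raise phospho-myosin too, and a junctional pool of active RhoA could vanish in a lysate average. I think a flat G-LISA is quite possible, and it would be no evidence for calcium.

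How many cells in the dish would have excess RhoA activity at the moment I lyse them? Poor rounding suggests that something goes wrong as cells approach mitosis, and only a minority are at that stage. A doubling in 15% of cells would read as just 1.15-fold overall, easily lost in assay noise. I cannot tell whether the excess is confined that way, but I should check before spending our only purchase.

I will compare both lines in four experiments as asynchronous, thymidine-arrested G1/S and RO-3306-arrested G2 cultures, lysing before release and confirming comparable enrichment by DNA content. Because arrest can itself alter signaling, I will also test whether Y-27632 or ML-7 restores rounding in unsynchronized cells.

Reproducibly raised RhoA in any fraction, supported by Y-27632 rescue, buys the RhoA library even if the asynchronous result is flat. The calcium library requires normal RhoA in every fraction and rescue by ML-7 alone. Anything else holds the money. We then screen the chosen library against all five phenotypes.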